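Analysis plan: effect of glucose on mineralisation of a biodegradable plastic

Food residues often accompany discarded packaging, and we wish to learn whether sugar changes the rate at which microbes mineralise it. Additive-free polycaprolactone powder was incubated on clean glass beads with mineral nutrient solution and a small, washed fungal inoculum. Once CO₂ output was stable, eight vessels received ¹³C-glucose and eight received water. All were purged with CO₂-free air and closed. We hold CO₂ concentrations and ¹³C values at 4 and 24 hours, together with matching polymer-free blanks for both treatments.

The analysis will use standard two-source partitioning of CO₂. We considered whether a nitrogen flux was also required. It is needed for decomposition questions in soil and similar materials, where microbes may respire added sugar while digesting organic matter for its nitrogen. There, CO₂ alone can point the wrong way, and ¹⁵N pool dilution should run alongside it. Polycaprolactone contains no nitrogen, and the beads and nutrient solution supply no organic matter. The fungus cannot obtain nitrogen by degrading the plastic, so gross nitrogen mineralisation would not trace its breakdown and will not be measured.

1. Readings will be converted to mass of CO₂-C per vessel from gas volume, pressure and temperature, with corrections for dissolved inorganic carbon and earlier sampling. Vessels with a documented seal failure will be excluded and listed.
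2. Isotope values will be converted to atom% ¹³C, denoted A. The water vessels will supply A_control at each time.
3. In amended vessels, CO₂ from sources other than glucose will be calculated as total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). In water vessels, all CO₂ belongs to this category.
4. The blanks will be processed in the same way, and their unlabelled CO₂ will be deducted from the corresponding treatment. The remainder will be expressed as polymer-derived carbon per gram of powder supplied.
5. The effect of glucose will be the amended mean minus the water mean, with a 95% confidence interval that carries the uncertainty of the blanks. The vessel will be the unit of replication. The 24-hour result will be primary, and the 4-hour result will describe timing.

An interval wholly below zero will be read as slower mineralisation of polymer-derived carbon, and one wholly above zero as faster mineralisation. An interval spanning zero will leave the direction unresolved. The estimate includes polymer carbon respired after passing through fungal biomass, and it covers only the day following the addition.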